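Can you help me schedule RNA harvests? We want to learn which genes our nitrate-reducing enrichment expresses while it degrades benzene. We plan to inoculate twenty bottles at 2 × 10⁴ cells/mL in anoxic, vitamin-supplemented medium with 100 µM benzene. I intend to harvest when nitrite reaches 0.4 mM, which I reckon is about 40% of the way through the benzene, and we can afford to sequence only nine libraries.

Change the harvest trigger, or you will probably sequence cultures that haven't started on benzene. After such a dilution, this enrichment grows and accumulates roughly 0.5 mM nitrite with its benzene intact. Transcripts collected at 0.4 mM would describe that earlier activity, which may be growth on the vitamins, although the donor is unsettled.

1. Measure benzene by gas chromatography, together with nitrate and nitrite, in every candidate bottle.

2. Follow nitrite in a few benzene-free bottles with the same inoculum and medium. A similar rise there marks it as background.

3. Plot the three compounds against each other. Look for nitrite slowing after its one-for-one rise with nitrate loss, and confirm that benzene is falling.

4. Group bottles by measured benzene loss. Harvesting on a fixed date would mix stages, because onset can differ by weeks, and a dense culture may have degraded nothing.

Spend three libraries on bottles with rising nitrite and intact benzene, three on bottles with about a quarter consumed, and three on bottles with about two-thirds consumed.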